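A hasty reader counts every fragment in a DNA mismatch repair assay as repair, because repair restores a site that the enzyme PstI cuts. But PstI can nick unrepaired DNA, and a repair nuclease's nick opposite yields identical fragments. Controls lacking that nuclease look misleadingly clean.

Similarly, a fatty-acid-linked oligonucleotide travels through a sizing column in an albumin-sized plasma peak, suggesting that albumin carries it. The peak can persist without albumin, possibly because similarly sized proteins bind the drug. In both cases, size cannot separate rival explanations.

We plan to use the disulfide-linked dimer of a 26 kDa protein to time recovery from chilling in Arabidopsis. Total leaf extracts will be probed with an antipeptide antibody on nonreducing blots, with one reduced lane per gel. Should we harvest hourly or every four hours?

Match the parts first.

| Role | Repair | Plasma | Leaf blot |
|---|---|---|---|
| Expected | Repaired DNA | Albumin | 52 kDa dimer |
| Rival | Doubly nicked DNA | Possibly other carriers | Rubisco large subunit |
| Informative omission | Polymerase | Albumin | Target protein |

Either schedule could chart background, overstating the dimer and distorting the apparent course of recovery. On limited evidence, and for unknown reasons, omitting reductant can strengthen nonspecific signal at Rubisco. The reduced lane may therefore reassure falsely, and a band near 50 kDa found only without reductant should first be attributed to Rubisco.

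Before scheduling, overlay it on a total protein stain and run chilled wild-type and target-knockout extracts unreduced. A band persisting in the knockout is off-target. Choose intervals only once a target-dependent band is established.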